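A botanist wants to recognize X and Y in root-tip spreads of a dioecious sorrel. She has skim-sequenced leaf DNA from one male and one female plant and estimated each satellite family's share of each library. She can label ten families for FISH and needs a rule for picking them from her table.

Begin with what the reads count. A family contributes A from all autosomes, X from each X and Y from the Y. After normalizing to library size, the male/female ratio is approximately

R = (A_male + X + Y) / (A_female + 2X).

Suppose A = 100, X = 1 and Y = 9. Ninefold enrichment then gives only 110/102, or 1.08. Position never enters the equation, so equal blocks on opposite arms give 1. And since A differs between plants, an autosomal cluster can produce both the top ratio and a huge absolute excess.

She should therefore reserve at least five probes regardless of R. These go to families known from relatives' sex chromosomes, then those clustering with ribosomal DNA, then highly and moderately abundant tandem families (moderate meaning roughly 0.1–0.25% of the genome).

The others go to families with R ≥ 2, no female reads or R < 0.75, most abundant first. Rare, strongly male-biased families stay eligible because they may be Y-exclusive. This split rests on few species, so she must check signal positions in several plants per sex.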